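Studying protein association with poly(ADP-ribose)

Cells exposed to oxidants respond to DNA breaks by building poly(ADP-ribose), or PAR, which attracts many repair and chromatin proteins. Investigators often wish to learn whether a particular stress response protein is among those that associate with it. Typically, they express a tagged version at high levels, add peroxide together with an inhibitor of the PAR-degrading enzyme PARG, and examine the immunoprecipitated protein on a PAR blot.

An overexpressed stress protein can suppress the very ligand it is meant to co-precipitate. Excess CHD6, for example, greatly reduces peroxide-induced PAR, and inhibiting degradation cannot compensate. An empty lane may therefore reflect absent polymer.

Other candidates need individual testing, so begin by comparing total PAR induction in cells expressing the fusion and the tag alone. Where induction is lost, capture the protein from extracts on immobilized biotin-PAR and blot for its tag. Run biotin-only, tag-only and known-binder controls. Selective capture demonstrates association, possibly through a bridging protein.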